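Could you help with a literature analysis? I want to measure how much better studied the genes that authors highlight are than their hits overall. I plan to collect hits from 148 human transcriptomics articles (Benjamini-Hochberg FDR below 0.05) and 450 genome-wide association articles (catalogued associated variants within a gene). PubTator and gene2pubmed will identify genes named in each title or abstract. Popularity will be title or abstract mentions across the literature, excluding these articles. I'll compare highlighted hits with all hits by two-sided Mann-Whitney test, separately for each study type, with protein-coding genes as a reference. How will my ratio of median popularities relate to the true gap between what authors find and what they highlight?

Your design gives every gene a literature count, then compares the hits that reach a title or abstract with the pool they came from. Using hits as the baseline accounts for any tendency of the assays to find familiar genes, and excluding the source articles stops a highlight from counting towards its own popularity. Medians also keep a few giants such as TP53 from dominating.

The feature I would weigh is that the highlighted genes also sit inside the all-hits group, which pulls the two medians together. That would matter if authors named a large share of their hits. However, an abstract usually names a handful, while transcriptomic lists run to hundreds or thousands. The share will be larger for association studies, but all hits is exactly the baseline your question asks for, so the overlap does not bias that ratio. It does make an ordinary Mann-Whitney test somewhat conservative.

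Your ratio should therefore be a fair estimate of the gap in how well studied these genes are today. A ratio of five would mean that the median highlighted hit has five times as many mentions as the median hit. Report it separately for each study type, with a confidence interval from resampling articles. The protein-coding reference then separates the two steps: all hits against that reference shows the skew in what is found, and highlighted against all hits shows the additional skew in what is featured.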